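**Confirming that a deleted gene is gone**

When a gene is deleted by plasmid integration and excision in a naturally competent bacterium, a clone can retain a copy elsewhere in the genome. Junction PCR examines only the native locus, and vector tests examine only the backbone, so such a clone could pass as a knockout. If the copy is expressed, the gene could wrongly seem unimportant.

The evidence is only a passing observation with pMAD in Bacillus subtilis 1A700, and the cause and frequency are unknown. A local duplication, leftover parental cells, contaminating DNA or priming on a paralog could also explain a gene-positive PCR.

The effect may depend on the strain or locus, so do not assume that it is common or that existing mutants are faulty. In any organism, however, showing that a gene has left its locus does not show that it has left the genome. With a similar system, test for the gene by default, since this costs only a primer pair and a few reactions.

**Procedure**

The following is a workable screen after each deletion.

1. Confirm the deletion at the native locus by PCR on colony-purified candidates.
2. Confirm loss of the plasmid by PCR.
3. Test for the gene anywhere in the genome. The first thing to try is PCR with both primers wholly inside the deleted sequence, avoiding regions shared with paralogs. Include parental DNA and no-template controls, and amplify an unrelated locus from each candidate.
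4. If the internal product appears, restreak and retest with fresh DNA. A band that disappears points to a mixture or contamination. Discard clones that stay positive.
5. If every candidate stays positive, sequence the product and then the genome to look for cross-priming, a duplication or signs of selection to keep the gene.
6. After a multistep construction, reconfirm every deletion in the final strain.

**When the usual checks are enough**

Flanking PCR and junction sequencing suffice when the only question is whether the native locus carries the designed edit. Internal PCR is also unnecessary if deep whole-genome sequencing, or a controlled Southern blot with an internal probe, already shows that the sequence is absent from that clone.

Otherwise, accept a knockout only when the junction is correct, the vector is gone and the internal PCR is negative with working controls.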